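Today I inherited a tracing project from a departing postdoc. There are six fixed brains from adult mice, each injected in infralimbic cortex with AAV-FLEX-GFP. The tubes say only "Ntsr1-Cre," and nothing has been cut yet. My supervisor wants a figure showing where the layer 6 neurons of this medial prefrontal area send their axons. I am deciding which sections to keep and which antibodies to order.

I will keep everything and image both accumbens and thalamus, because these cells may not be in layer 6. Labs report different prefrontal patterns: sparse layer 5a cells with dense accumbens axons and no layer 6 labeling (GN220), or predominantly layer 6 corticothalamic cells with some layer 5 (listed as GN209). I will find out which line we bred, but founder effects are untested, so my own staining must decide. I need antibodies against GFP, calbindin, Ctip2 and FoxP2. Layer 5a falls between the calbindin and Ctip2 bands, and FoxP2 identifies layer 6.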